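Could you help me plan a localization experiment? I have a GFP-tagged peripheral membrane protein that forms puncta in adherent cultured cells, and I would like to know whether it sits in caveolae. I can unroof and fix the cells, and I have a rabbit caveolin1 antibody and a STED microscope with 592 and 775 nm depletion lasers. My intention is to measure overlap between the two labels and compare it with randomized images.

Add clathrin as a third label on the same coverslip, and score caveolae one at a time. Clathrin coats often touch caveolae, so a coat protein can overlap around a fifth of them, as can a true partner of a caveolar subset. Randomizing erases that adjacency and makes both look significant.

Use an Atto647N GFP nanobody and Alexa594 for caveolin1, both depleted at 775 nm. Detect mouse anti-clathrin heavy chain with Alexa488, depleted at 592 nm. Prepare separate coverslips with cavin1 as your positive reference and dynamin2 as your clathrin-associated reference.

For every caveola, record above-background signal within about 75 nm of its center and the distance to the closest clathrin edge. Score the coats and their rims too. Compare caveolae inside and outside a 100–150 nm cutoff, trying several values because it has not been validated.

Look for signal that follows caveolin1, persists away from clathrin, and beats both chance and dynamin2. Overlap confined to clathrin's neighbors leaves the question open. Confirm a positive result by staining the endogenous protein.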